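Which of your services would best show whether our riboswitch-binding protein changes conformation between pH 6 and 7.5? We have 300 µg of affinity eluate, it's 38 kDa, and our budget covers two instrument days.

HDX-MS is the best service to request for locating a change, though I can't book instrument time myself. Your 300 µg is about 8 nmol, enough even after cleanup.

1. Check purity and A260/A280 for bound RNA, remove any, and gel filter. Confirm solubility at both pH values.
2. Spend half a day on peptide mapping and the remainder on triplicate labeling.
3. Label 32 times longer at pH 6, because intrinsic exchange is that much slower and would mimic protection. Pair 10, 60 and 300 seconds at pH 7.5 with about 5, 32 and 160 minutes.

If you only need a yes or no on overall shape, SEC-SAXS is simpler and also reveals oligomerization, but could consume your whole sample and miss local changes.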